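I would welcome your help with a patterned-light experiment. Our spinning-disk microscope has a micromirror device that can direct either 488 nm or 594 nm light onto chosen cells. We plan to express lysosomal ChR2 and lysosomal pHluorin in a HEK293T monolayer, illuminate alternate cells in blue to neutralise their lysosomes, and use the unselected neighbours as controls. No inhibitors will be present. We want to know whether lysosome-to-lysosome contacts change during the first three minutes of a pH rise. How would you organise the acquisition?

Change the opsin before programming any patterns. In HEK293T cells with V-ATPase running, blue light on lysosomal ChR2 makes the lumen more acidic within one to three minutes, despite the channel's permeability to protons. Your selected cells would undergo the reverse of the intended change. The effect depends on V-ATPase, since it is lost after 1 µM bafilomycin A1. Faster pumping in response to depolarisation is one candidate explanation, but it has not been demonstrated.

Your controls would suffer too. The 488 nm light used to image pHluorin opens ChR2, so the unselected neighbours would be stimulated whenever you took a frame.

I would organise the experiment this way.

1. Replace ChR2 with lysosome-targeted, mCherry-tagged NpHR3.0, and keep the pHluorin. This chloride pump raises lysosomal pH in your cell line without inhibitors.
2. Prepare a second dish with pHluorin and the lysosomal tag alone. Unselected neighbours do not control for the stimulating light, so you need these cells as well.
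3. Find expressing cells with the briefest practical red-channel exposure, draw your masks, and let the signal settle before recording a baseline at 488 nm.
4. Project 594 nm light through the masks for three minutes while imaging at 488 nm. Avoid repeated full-field mCherry images, which could activate the pump in the neighbours.
5. Repeat in the tag-only dish with the same mask sizes, power and frame rate.
6. Subtract background and normalise each cell to its own baseline. Look for a gradual gain in pHluorin brightness in the targeted NpHR3.0 cells, beyond any change in the targeted tag-only cells.

When you count contacts, remember that brighter lysosomes are easier to detect, so follow organelles that were already visible at baseline. NpHR3.0 also shifts lysosomal voltage and calcium, so describe any difference as a response to pump activation accompanied by a pH rise.

Set the micromirror device to 594 nm, verify the rise with NpHR3.0, and then score the contacts.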